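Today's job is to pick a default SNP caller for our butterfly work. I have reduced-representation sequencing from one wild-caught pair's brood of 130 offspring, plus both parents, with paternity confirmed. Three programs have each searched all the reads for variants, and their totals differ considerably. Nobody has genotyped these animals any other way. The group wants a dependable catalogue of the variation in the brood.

My first instinct is to demand high genotype quality and compare errors at shared, segregating markers. But overcalled heterozygotes can pass strict cutoffs, and they mostly create SNPs at monomorphic sites, which that comparison discards. I need to examine each complete output.

I'll remove poor samples, repeats, fixed alternative sites and sites under 80% called. For n called butterflies, Ho is heterozygotes/n and MAF is minor allele copies/(2n).

Below Ho 0.2, I'll treat the site as monomorphic and count every minor-allele call as wrong. That is where I expect the largest differences. From 0.2 to 0.8, MAF ≤0.37 suggests AA×Aa, so I'll count minor homozygotes and inconsistent parents. Higher MAF suggests Aa×Aa, so I'll count homozygous parents. Above Ho 0.8, I'll count homozygous offspring and heterozygous parents, remembering that this class flatters an overcaller.

Then I'll sweep quality cutoffs and compare monomorphic and segregating errors separately, at equal numbers of calls in the middle classes. False heterozygotes in offspring at segregating sites will remain invisible, which my report should say.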